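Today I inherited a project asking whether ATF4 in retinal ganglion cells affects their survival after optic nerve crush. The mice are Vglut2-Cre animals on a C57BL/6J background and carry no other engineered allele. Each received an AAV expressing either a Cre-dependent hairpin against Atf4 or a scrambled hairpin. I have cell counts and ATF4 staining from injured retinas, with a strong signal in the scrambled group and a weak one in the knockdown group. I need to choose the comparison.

These counts come from lowering ATF4 in one group and treating the other as normal. That logic breaks if a floxed insertion has already silenced the gene. Atf4 MGI:4360510 reportedly does so through a damaged first splice donor, which is why floxed stocks merit junction sequencing and an induced comparison of Cre-negative homozygotes with wild types. But my mice have an untouched Atf4 locus, and the lox sites sit only in the vector. There is no insertion in the gene to validate. I will compare knockdown with scrambled controls, taking each mouse as one replicate.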